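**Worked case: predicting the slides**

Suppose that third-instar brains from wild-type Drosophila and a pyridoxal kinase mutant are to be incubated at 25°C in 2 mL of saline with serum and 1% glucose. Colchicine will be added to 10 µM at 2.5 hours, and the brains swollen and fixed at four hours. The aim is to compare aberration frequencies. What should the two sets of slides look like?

Begin by separating the treatment applied from the state achieved. The protocol standardizes the first and takes the second on trust. Yet a metabolic disturbance can reach beyond the process being measured, into the machinery on which sample preparation depends.

Here that machinery is the spindle. Wild-type slides should show arrested metaphases with about 0.5 aberrations per 100 cells. Mutant slides should show far more damage, but also some anaphases and possibly fewer scorable figures. An observer could easily blame a pipetting error and repeat the experiment to no benefit.

In fact, about 40% of mutant mitotic cells retain spindles under these conditions. The suspected explanation is microtubule stabilization associated with loss of tubulin's terminal tyrosine, but this is unproven. The aberration counts remain usable.

For better arrest, dissolve tyrosine in warm saline, cool, and add serum, giving a final 1.7 mM (0.31 mg/mL). Use this for both genotypes for all four hours. Resistance falls by roughly half, and breakage does not detectably change. Pyridoxal phosphate at 1 mM gives similar arrest but suppresses breakage, so it belongs only in rescue controls. Confirm the improvement by staining parallel brains for tubulin, and aim for 800 metaphases from at least eight brains per group.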